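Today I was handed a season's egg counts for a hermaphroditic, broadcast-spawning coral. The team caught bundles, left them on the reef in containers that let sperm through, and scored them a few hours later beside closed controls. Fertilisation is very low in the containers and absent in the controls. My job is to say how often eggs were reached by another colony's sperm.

I can't tell whose sperm it was from counts. If this species can self, parental sperm could explain every embryo despite clean controls. Selfing may even start after the usual scoring time. Support for that is limited, so I'll request three- and six-hour readings in future.

I need larval and adult SNP genotypes, analysed with mothers eligible as fathers. Then I'll multiply overall fertilisation by the fraction of larvae with credible non-maternal alleles. If nobody saved larvae, I'll call the total an upper bound and say it might all be selfing.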